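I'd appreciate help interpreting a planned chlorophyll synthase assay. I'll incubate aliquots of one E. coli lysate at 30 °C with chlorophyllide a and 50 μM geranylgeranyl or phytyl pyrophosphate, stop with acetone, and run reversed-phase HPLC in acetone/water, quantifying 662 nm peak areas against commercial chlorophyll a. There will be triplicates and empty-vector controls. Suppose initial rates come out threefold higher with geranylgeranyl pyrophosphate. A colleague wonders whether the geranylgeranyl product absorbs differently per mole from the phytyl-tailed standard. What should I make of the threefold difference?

Take the threefold difference as real. Under your assay conditions, the enzyme esterifies chlorophyllide a about three times faster with geranylgeranyl pyrophosphate than with phytyl pyrophosphate, and commercial chlorophyll a is a suitable standard for both products.

For your colleague's suggestion to explain the result, the geranylgeranyl product would have to absorb about three times as much light per mole at 662 nm. That absorption comes from the conjugated chlorin ring with its central magnesium, which is identical in the two products. The tail is attached through an ester on a propionate side chain, with saturated carbons separating it from the ring's conjugated system. Geranylgeranyl has three more double bonds than phytyl, but they are conjugated neither with one another nor with the ring, and they absorb only in the far ultraviolet. The two pigments therefore have essentially the same molar absorption in the red.

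The tail does change retention, so the geranylgeranyl ester will elute earlier. If you use a gradient, it will pass through the detector in slightly wetter acetone, which can shift or broaden the band a little. As a rough estimate, that would alter the response by a few percent, far short of threefold. Just express the standard curve in moles and apply it to both peaks.

The rest of the comparison is well matched. Aliquots of one lysate supply the same amount of enzyme, the pigment substrate and temperature are shared, and the empty-vector controls account for any host background. Report the two initial rates with their triplicate spread, and describe the result as an approximately threefold preference for geranylgeranyl pyrophosphate at 50 μM donor, with no absorbance correction for the tail.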